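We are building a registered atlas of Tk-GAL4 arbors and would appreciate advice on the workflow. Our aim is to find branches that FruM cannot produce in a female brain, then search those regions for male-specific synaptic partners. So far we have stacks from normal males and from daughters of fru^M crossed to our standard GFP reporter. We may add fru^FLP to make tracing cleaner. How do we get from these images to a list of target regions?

Your target list needs to come from fru^M/fru^4-40 females, so begin with a new cross. The daughters you imaged are fru^M/+, in which these neurons are only partly specified. Subtracting their arbors from male arbors could flag territory that FruM is perfectly able to fill. Over the deficiency, the same single copy of fru^M gives male cell number and gross morphology. The reason is unsettled, but the two genotypes cannot substitute for each other.

Start by establishing fru^4-40 in the reporter stock. Allow time for recombination if your insertions share the third chromosome with fru.

For cleaner tracing, use the brain-restricted Otd-nls:FLPo with a FLP-dependent reporter. The fru^FLP insertion is hypomorphic, so placing it opposite fru^M would create yet another genotype, equivalent to neither of those above. Recognize your cells by their projections and FruM antibody signal.

Image +/+, +/fru^4-40 and fru^M/fru^4-40 males, so that effects of the alleles do not enter the atlas as sex differences. Add females lacking fru^M, plus fru^F/fru^4-40 males to establish what requires FruM. Keep your existing females as a separate pilot set for measuring the heterozygote shortfall.

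Count before you trace. Males should have around five or six cells per hemibrain, depending on the reporter. Compare full genotypes by ANOVA and Tukey's test, and log weakly labeled cells, since poor labeling can resemble absence. Then trace, register to a standard brain and compare the main projection volumes.

Drop any region that fills in over the deficiency, because that difference points to the allele pairing. Shortlist those that remain different, and only then consider doublesex. The list may be short.

If you extend the atlas, recheck each cell class. The heterozygote effect is established only for this one, and dsx-dependent populations such as P1 will remain unmasculinized. Also avoid inferring behavior from matching arbors, since these females lunge much less than males upon activation.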